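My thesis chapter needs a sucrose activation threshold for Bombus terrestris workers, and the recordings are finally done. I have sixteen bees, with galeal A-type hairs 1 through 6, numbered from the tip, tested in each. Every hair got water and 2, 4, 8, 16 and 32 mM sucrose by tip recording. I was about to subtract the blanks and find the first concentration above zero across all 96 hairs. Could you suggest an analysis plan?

That calculation could put your threshold too high. Hairs 4–6 fire more to water, and those spikes cannot be sorted from the main sugar neuron's. Other sugars suppress this firing, and sucrose probably does too, so your difference would equal sugar spikes gained minus water spikes lost. An additive position term cannot fix a loss that varies with concentration.

Keep only hairs 1–3 from all sixteen bees, first confirming in your blanks that they are quieter, as the evidence is thin. Test those 48 hairs against water, nesting hair within bee and correcting for multiple comparisons.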